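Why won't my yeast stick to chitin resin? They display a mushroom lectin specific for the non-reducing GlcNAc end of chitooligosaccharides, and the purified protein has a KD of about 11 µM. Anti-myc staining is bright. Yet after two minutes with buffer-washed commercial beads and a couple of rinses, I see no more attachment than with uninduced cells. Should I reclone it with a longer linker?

Try partially digesting the resin with chitinase before you reclone. Intact chitin may expose so few chain ends that a cell cannot form the several weak bonds it needs, however good its display. An endo- and exochitinase mixture opens up additional ends. Run a time course, wash out the competing sugars it releases, and use the shortest treatment that gives specific attachment to unbroken beads. Evidence across lectins and suppliers is lacking, so test displaying and non-displaying yeast on digested and untreated resin side by side. Rescue of only the displaying cells points to the resin as the problem.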